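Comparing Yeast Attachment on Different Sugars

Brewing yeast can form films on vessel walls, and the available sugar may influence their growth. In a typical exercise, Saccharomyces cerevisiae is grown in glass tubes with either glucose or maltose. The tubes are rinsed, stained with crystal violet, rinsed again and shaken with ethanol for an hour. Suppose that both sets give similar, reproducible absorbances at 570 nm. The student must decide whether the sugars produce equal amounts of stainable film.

An extract reveals only the dye that has left the wall. A denser or chemically different film may surrender a smaller share to ethanol, so unequal films can give equal readings. Neither replication nor a linear instrument response exposes this error.

Keep the drained tubes and examine them against white paper. Whatever their appearance, give every tube 10% (v/v) acetic acid, matching the ethanol volume and covering the stained area. After one hour, read at 570 nm against the acid. If color persists, repeat for both groups until readings approach the blank. Carry uninoculated tubes of each medium through the procedure as blanks.

Report each fraction by group. Because absorbance depends on the solvent, combining fractions requires dye standards in each:

Dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.

Add the masses, and divide the ethanol mass by this total to obtain recovery. Unequal retention is not established for every organism, so this figure is the check for yeast. If recovery is nearly complete or alike on both sugars, ethanol suffices. Call staining unchanged only if the confidence interval for the difference in totals excludes a meaningful effect.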